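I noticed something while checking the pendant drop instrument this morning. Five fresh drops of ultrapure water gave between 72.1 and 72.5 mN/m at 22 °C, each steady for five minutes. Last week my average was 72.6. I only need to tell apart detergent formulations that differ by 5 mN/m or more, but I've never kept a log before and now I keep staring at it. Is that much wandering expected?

Yes, that is normal, and your instrument is doing well. Pure water at 22 °C is about 72.4 mN/m, so this morning's readings and last week's average are all within about 0.3 of the accepted value. Small differences in focus, calibration and drop size routinely shift pendant drop results by a few tenths, and temperature adds about 0.15 mN/m per degree.

Your whole spread is a tenth of the smallest difference you need to detect. The five steady minutes are reassuring too, because surfactant contamination usually shows up as a falling value as the drop ages.

For the log, record the temperature and the mean of three water drops at the start of each session, and carry on whenever it is within about 1 mN/m of the expected value. If it falls outside that, or sinks steadily during a drop, clean the needle and syringe and use fresh water. If it is steady but still wrong, check the focus and scale calibration.

Go ahead and measure your formulations. Compare them at the same concentration and drop age, say 60 seconds, because detergent solutions keep changing after the drop forms. Rinse between samples until water reads normally again, since carryover will matter far more than the wandering you saw today.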